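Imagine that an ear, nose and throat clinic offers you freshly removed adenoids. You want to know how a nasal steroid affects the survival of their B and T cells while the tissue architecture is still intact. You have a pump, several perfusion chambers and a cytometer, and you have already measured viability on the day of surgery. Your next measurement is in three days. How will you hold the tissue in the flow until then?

Most people would reach for collagen sponges, but lymphocytes rinse out of that mount and viability drops. Instead, surround four 3 mm pieces with 300 µL of 0.5% agarose at 40 °C, let it solidify, and perfuse. You might think such tiny pores would rule out cell therapies later. Yet CAR T cells in the medium do enter, sparsely, and deplete B cells in about two days. This rests on limited tonsil and lymph node evidence, so try your adenoids both ways, checking how many cells remain and how many are alive.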